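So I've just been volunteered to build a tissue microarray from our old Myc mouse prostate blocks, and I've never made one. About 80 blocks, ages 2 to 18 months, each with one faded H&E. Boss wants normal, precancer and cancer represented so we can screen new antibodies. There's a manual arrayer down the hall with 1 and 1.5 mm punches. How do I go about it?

Start by cutting a fresh H&E from each block, since the old slides may no longer match the block faces. Have a pathologist circle normal, PIN and carcinoma, noting the lobe. In Hi-Myc, expect mostly PIN at 2 to 3 months and invasion from about 6 months, with Lo-Myc running later. Wild types give the best normals.

Before punching cancer candidates, stain an adjacent section for keratin 5 or p63 and choose infiltrating glands with no basal cells. Cribriform PIN often loses nearly all its smooth muscle and can pass for cancer, but usually keeps some basal cells. Label apparent microinvasion separately.

Use the 1 mm punch, which spares these tiny lobes, and keep 1.5 mm for large tumors. I'd choose the best 30 to 40 blocks, favoring thick remaining tissue, and take duplicate cores where possible. Space them 2 mm center to center, leaving a 3 mm wax margin. Make your spreadsheet map first, scattering the categories and adding liver or kidney cores asymmetrically for orientation.

Practice on spare blocks. Punch a recipient hole 3 to 4 mm deep, align the marked slide over the donor, take the core at room temperature and press it in flush. Warm the finished array face down on a slide at 37 to 40°C overnight, then cool it before cutting.

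Cut 4 µm sections onto charged slides, checking the first and every twentieth by H&E, because small lesions disappear with depth. Cut only what you'll stain soon, as stored sections lose antigenicity. A little array of spare cores is ideal for antibody titrations.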